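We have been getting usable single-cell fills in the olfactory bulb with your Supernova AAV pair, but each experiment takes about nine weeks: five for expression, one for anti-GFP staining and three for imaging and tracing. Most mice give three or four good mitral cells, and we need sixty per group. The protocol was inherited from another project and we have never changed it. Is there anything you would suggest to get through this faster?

Your labelling works, so the biggest saving is to overlap cohorts. At three or four cells per mouse you need 15 to 20 mice per group, and injecting balanced batches every week or two would keep imaging and tracing continuously supplied.

Alongside that, I would try these changes in a small pilot:

- Shorten expression to three weeks. Supernova is often bright enough by then, but compare distal lateral dendrites and tufts with your five-week material.
- Image native GFP before staining. If the same fine tips are visible without antibody, you save another week.
- Inject both bulbs if the design allows, which could nearly double the yield per mouse.
- Raise only the recombinase virus two- to threefold, aiming for six to eight separable cells per bulb. Go back if overlapping dendrites or labelled granule cells slow the tracing.
- Screen at low magnification, scan only complete cells overnight, and use semi-automated tracing in SNT or Neurolucida 360.

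Shorter expression and no staining would bring a round down to about six weeks. Keep the five weeks and antibody if you need long axons or the pilot loses branches.

Apply any change equally across groups, and check comparability before pooling with earlier data. Keep at least six to eight mice per group however good the yield becomes, since cells from one animal are not independent.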